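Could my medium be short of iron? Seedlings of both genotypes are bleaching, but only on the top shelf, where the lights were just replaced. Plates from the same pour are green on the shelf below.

The new lights are much the likelier cause, since the same pour supports green seedlings one shelf down. They could be doing it in three ways:

- The light may simply be too intense. New fittings, especially LEDs, can deliver far more than the old ones without looking much brighter. Measure both shelves at plate height with a PAR meter. For Arabidopsis, about 100 to 120 µmol/m²/s is comfortable, so dim, raise or shade the lamps to match the good shelf.
- The plates may be overheating. Leave a probe inside a spare plate on each shelf for several hours with the lights on, since the chamber display won't show local heating. If the top is more than a couple of degrees warmer, increase the airflow or lamp distance.
- The light may be making iron unavailable. Blue and UV light break down iron-EDTA, so correctly made medium can become deficient on one shelf. This tends to yellow the youngest leaves first, whereas white cotyledons or purpling suggest direct stress. Shield the agar or fit a UV-blocking film. I wouldn't add iron, which can worsen light damage.

If intensity and temperature match, leave unsown plates on the top shelf for a week, half wrapped in foil, then sow them and grow them all below. Yellowing only on the exposed plates means the light is damaging the medium. If all stay green, suspect a direct effect of the new spectrum and go back to the old lamp type.

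For now, use the lower shelf and resow anything intended for measurements, as even seedlings that green up again won't be comparable.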